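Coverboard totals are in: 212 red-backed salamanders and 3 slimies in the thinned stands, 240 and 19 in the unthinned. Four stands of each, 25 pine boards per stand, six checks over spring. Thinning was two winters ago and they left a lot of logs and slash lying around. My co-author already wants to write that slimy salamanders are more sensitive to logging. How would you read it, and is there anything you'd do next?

Your co-author may be right, but so far you've shown that fewer slimies used the boards in thinned stands. The contrast is striking, about 84% lower against 12% for red-backs, but I see two obstacles to calling it sensitivity.

The main one is that thinning changed what your boards compete with. With logs and slash everywhere, salamanders have less reason to use a board, and that could particularly affect slimies, which favour larger cover. Boards under an open canopy also get warmer and drier. Either could lower counts with no change in population, although a real decline from drying is plausible too.

The other is sample size. You have 22 slimy encounters and four replicates per treatment, and unless you identified individuals, those 19 could be a handful of residents found repeatedly. Break them down by stand, board and date first. If most come from one stand or a few boards, there's little to claim, whereas a gap across all stands is worth pursuing. Then fit a count model with stand as a random effect and test the species by treatment interaction, since that is what "more sensitive" means. Expect wide intervals, and without pre-thinning counts, the stands may always have differed.

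Next I'd survey independently of the boards. Walk fixed transects on three or four warm, wet nights, covering both treatments each night and continuing into summer, as spring checks favour red-backs. Add daytime searches of natural cover in equal-area plots, recording woody debris and soil moisture. Photograph every slimy, because their spot patterns can identify individuals. If slimies are similarly common away from the boards in both treatments, you were measuring cover preference. If they're scarce in thinned stands by every method, the case for a decline is much stronger.

If you have to write now, I'd use: "Slimy salamanders were encountered less often under coverboards in thinned stands (3 versus 19 encounters), which may reflect lower abundance or reduced board use where logging debris provided alternative cover."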